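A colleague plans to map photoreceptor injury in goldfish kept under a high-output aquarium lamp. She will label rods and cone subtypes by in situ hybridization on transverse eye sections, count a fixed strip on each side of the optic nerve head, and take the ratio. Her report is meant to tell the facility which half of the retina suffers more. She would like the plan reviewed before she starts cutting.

The labelling is suitable, but the ratio compares two sites beside the nerve, and the report promises a comparison of halves. Those can disagree. In pigmented adult zebrafish injured by diffuse light, strips beside the ventrally located nerve show rod loss on the dorsal side alone, whereas the central rod lesion is mostly ventral when measured from the middle of the arc. Whether goldfish under this lamp behave similarly is uncertain.

She should image entire sections, measure the arc from margin to margin, and divide it into equal lengths. Each subtype then needs its own lesion borders. For rods, where loss is graded, she should hold one cutoff throughout, such as the reduction of at least 50% in rhodopsin signal that works in zebrafish. The damaged length on each side is reported as a percentage of the half arc.

Recalculating from the nerve, with the rod borders untouched, will show whether the divider changes the worse side in goldfish. I would approve the plan with the equal-length halves as its main analysis.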